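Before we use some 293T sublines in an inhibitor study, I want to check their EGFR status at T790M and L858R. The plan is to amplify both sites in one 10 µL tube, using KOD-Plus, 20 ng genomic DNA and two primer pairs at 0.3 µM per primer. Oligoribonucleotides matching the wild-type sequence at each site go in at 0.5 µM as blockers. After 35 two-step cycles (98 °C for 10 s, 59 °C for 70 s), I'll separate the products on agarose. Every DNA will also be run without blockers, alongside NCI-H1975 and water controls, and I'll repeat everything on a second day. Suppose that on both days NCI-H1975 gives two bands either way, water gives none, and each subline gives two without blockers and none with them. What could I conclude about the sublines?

You could conclude that the sublines are wild-type at both sites, with no T790M or L858R detectable at the sensitivity of this assay.

Each blocker pairs with its wild-type target and stops the polymerase from copying through it. A mutation creates a mismatch that destabilises this pairing at 59 °C, allowing that allele to amplify. NCI-H1975 carries both mutations and so keeps both bands, whereas wild-type DNA should lose both. Even a heterozygous subline would retain the band for its mutant site.

Because your wild-type call rests on an empty lane, it is reasonable to ask whether those reactions simply failed. Your controls make that very unlikely. Each subline gives both products without blockers, so its DNA is amplifiable and both targets are present. NCI-H1975 gives both products with blockers, so the blockers do not inhibit the PCR generally at 0.5 µM. That leaves a chance failure in an individual tube, which would have to strike every blocked subline reaction on both days while sparing all the positive reactions. Sequence-specific blocking is by far the better explanation, and the clean water lanes argue against reagent contamination.

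The call applies to these two sites in the bulk population, since 20 ng represents only a few thousand genome copies and a very rare subclone could go unseen. You can go ahead with the inhibitor study, treating the sublines as negative for T790M and L858R.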